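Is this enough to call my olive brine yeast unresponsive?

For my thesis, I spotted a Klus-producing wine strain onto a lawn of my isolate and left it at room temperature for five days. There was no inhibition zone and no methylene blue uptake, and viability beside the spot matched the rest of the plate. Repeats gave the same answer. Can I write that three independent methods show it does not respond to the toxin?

Not yet, because those methods share a blind spot: cells that change shape and stay alive. For now, write "no killing detected; morphology not assessed."

Repeat with a cured, toxin-free version of your producer on the same plate, and keep looking for a white, raised ring. Try a fortnight, though the best duration is unknown. Whether or not a ring develops, put lawn from beside both spots and a distant patch in a counting chamber. Compare their ratios of elongated to normal cells. An increase only beside the killer points to a response, even at full viability.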